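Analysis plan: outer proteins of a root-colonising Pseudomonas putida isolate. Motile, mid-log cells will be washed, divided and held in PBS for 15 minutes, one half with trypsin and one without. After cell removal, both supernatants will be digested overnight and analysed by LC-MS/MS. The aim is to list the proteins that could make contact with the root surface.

Before comparing samples, we will classify every hit as surface-anchored, secreted or cytoplasmic. Secreted proteins found only with trypsin, as FlgM may be, will be reported as showing protease-dependent recovery and left off the surface list. Simple subtraction assumes that secretion contributes equally to both tubes. However, trypsin can change what is released or recovered, and briefly incubated controls may contain almost no detectable exported protein, even after overnight digestion. Evidence for this is limited and comes from Salmonella, so we will check how known secreted proteins behave in our isolate.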